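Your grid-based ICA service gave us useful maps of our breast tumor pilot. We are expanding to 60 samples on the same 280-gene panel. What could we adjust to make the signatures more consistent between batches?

The biggest gain will come from learning one set of signatures and applying it to all 60 samples, because separate ICA fits split and merge patterns differently. Train on equal numbers of bins per sample, covering all batches and tumor subtypes, then freeze the gene scaling and loadings.

Keep the grid, smoothing, transcript quality filter and normalization identical throughout. Choose them using your weaker samples, since sparse bins tend to produce single-gene components. Bins of about 40 µm, or a finer grid with smoothing, are a reasonable start, as ICA can separate cell types that share a bin. The lower limit probably varies with tissue and panel, so try 10 to 60 µm and stay safely above the width where single-gene components multiply. Compare about 25, 40 and 100 components, merging redundant ones and keeping those that have several coherent markers and recur across seeds and when a batch is left out. If few survive, try consensus NMF.

At the bench, spread subtypes and clinical groups across slides and runs, since no correction can separate biology from a batch it coincides with. Standardize section thickness and storage time, and use one reagent lot if possible. A serial section of a small reference tissue array in every run gives you a direct measure of drift.

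Mask necrosis and folds before fitting, and correct scores for batch only if the reference shows a shift, because patient-specific tumor signatures are often real. Before scaling up, try the shared model on the pilot and confirm that it preserves the maps you found useful.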